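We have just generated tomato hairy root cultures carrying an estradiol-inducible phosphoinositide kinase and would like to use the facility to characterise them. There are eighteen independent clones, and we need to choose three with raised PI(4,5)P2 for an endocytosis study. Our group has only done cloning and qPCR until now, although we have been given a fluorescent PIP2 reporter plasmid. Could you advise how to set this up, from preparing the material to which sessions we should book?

I would narrow the clones by qPCR, choose three by direct lipid measurement, and image last. Your reporter would need another transformation, and it shows location better than amount. If it is the usual PH(PLC) type, it can stay cytosolic in Arabidopsis roots even when an induced kinase greatly raises PI(4,5)P2. Tomato may behave similarly, so do not reject a clone because the reporter fails to move.

Subculture all eighteen on one schedule, alongside an empty vector line, and check they are free of Agrobacterium. Then book in this order:

- Start with a planning meeting to agree harvesting and extraction. Meanwhile, treat young roots with 10 µM estradiol or matching solvent for 24 hours, and use qPCR to shortlist six healthy clones with strong induction and little leakiness.
- Book a lipid pilot on one clone and the control at 0, 6, 24 and 48 hours. Phosphate-32 labelling with TLC is sensitive but needs live roots. Mass spectrometry suits frozen material. Neither usually distinguishes PIP2 isomers.
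- Follow with lipid analysis of the shortlist and control, using three independent cultures each, induced and uninduced. Allow roughly 100 mg per sample and quench immediately, because PIP2 turns over quickly.
- Finish with confocal training and two half days for FM4-64 uptake. Try 2 µM for five minutes, rinse, and image over thirty minutes.

Choose clones with reproducible increases in PIP2 and the PIP2/PIP ratio, and normal uninduced growth, keeping two reserves. If none responds, check kinase protein by western blot. Measure endocytosis without the reporter, since it can sequester PIP2.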